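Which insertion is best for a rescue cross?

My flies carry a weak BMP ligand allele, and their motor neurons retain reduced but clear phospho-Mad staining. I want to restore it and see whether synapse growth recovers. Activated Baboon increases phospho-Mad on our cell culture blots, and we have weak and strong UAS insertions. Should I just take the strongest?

The strongest could deepen your defect. Baboon uses the same type II receptors, Wit and Punt, as the BMP pathway, and may divert them from the signaling your neurons still have. Your blots show what Baboon can add, but cells with little baseline cannot show what it removes.

First stain mutant neurons carrying each insertion beside driver-only mutants. If phospho-Mad drops, add UAS-Wit, also testing Wit alone. A rebound suggests competition for Wit without proving it. Attempt the rescue only with a genotype that measurably raises neuronal phospho-Mad.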